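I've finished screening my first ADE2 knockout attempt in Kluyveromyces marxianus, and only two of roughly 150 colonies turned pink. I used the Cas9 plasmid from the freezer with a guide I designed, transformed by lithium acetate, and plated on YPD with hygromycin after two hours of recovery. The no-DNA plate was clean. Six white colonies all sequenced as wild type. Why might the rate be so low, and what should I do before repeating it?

My best bet is poor cutting, most likely from a weak guide. The clean control shows that selection worked, and the two pink colonies suggest that the system is at least slightly active. K. marxianus repairs breaks readily by end joining, so a good guide should give plenty of indels without a donor.

First check the guide against the ADE2 reads from your white colonies, since strains can differ from the reference. It needs a perfect match beside an NGG PAM, with the PAM left out of the spacer. Even if it passes, I'd clone two or three new guides in the first half of the gene, with 40 to 60% GC and no run of four Ts, which can terminate Pol III transcription.

The next suspect is the freezer plasmid. Send the prep you actually used for whole-plasmid sequencing, looking for damaged Cas9 or a large share of empty vector, and reisolate a verified clone if needed. Check which host it was built for, because S. cerevisiae guide promoters can perform poorly here.

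Editing or colour may also need more time. Grow a few white transformants in YPD with hygromycin for another 24 to 48 hours, then plate for single colonies. A jump in pink colonies means you should add that outgrowth routinely. Avoid extra adenine, and leave plates at 4 °C for a couple of days to deepen the colour, although your wild-type reads argue against many hidden mutants.

Meanwhile, restreak both pink colonies, check that they need adenine, and sequence the locus. If you only need the knockout, you may already have it and can cure the plasmid on plain YPD.

For the repeat, compare old and new guides alongside a guide-free control, keeping the transformation unchanged. If only the new guides work, you have your answer. If all are poor, move to a vector proven in K. marxianus, such as pUCC001, with a published ADE2 guide.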